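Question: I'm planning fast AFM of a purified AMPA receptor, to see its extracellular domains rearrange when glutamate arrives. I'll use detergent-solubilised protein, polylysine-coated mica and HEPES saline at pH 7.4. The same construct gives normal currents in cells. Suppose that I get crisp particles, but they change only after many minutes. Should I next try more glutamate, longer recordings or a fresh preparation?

Best answer: Before any of those, consider that a normally quick protein would be responding slowly while bound to a strongly adhesive support. Crisp images often mean many contacts with the surface, and those contacts can oppose a change of shape. A charged layer might also alter how much ligand reaches the binding site. Extra dose or time may then force a response without making its rate meaningful.

Your extracellular domains could be lying against the polylysine, in which case you would be timing their escape from it. This is conjecture for AMPA receptors. However, the channel P2X4 appears to be impaired by poly-D-lysine, where it requires minutes and 1 mM ATP. On uncoated, KCl-treated mica, it changes within seconds of uncaging from 200 µM caged ATP. The reason hasn't been pinned down.

So loosen the attachment before you raise the dose. Give bare mica 30 minutes in 1 M KCl with 10 mM Tris-HCl, pH 8.0, rinse into imaging buffer, and adsorb the same preparation. Hold pH, glutamate concentration and delivery constant, so that a faster response would point to the surface. Put up with restless particles, tracking them through the frames and averaging about ten similarly oriented ones at each time after glutamate arrives. Confirm that washout reverses any change. If the receptors won't stay down, or seem to need lipids, reconstitute them into a supported bilayer.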